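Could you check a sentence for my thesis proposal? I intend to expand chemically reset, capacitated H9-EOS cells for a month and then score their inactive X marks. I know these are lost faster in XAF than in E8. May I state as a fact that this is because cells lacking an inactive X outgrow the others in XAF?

It is customary to justify a medium with a mechanism, but here the mechanism is unknown. XAF might favor those cells, or it might speed erosion itself. E8 is the better choice in either case, so write this instead:

"Cultures lose inactive X marks faster in XAF than in E8, for unknown reasons, and bulk XIST disappears in XAF by about seven weeks. Erosion will be scored as loss of both XIST and H3K27me3, because XACT can persist beside them. We will expand in E8, verify the marks and harvest early."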